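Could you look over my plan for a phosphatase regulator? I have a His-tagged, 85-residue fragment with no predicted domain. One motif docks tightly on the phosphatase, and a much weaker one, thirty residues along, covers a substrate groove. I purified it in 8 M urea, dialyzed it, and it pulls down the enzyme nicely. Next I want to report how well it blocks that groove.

Binding by such a fragment mostly reflects its strong motif, so a good pull-down says little about the groove. Even without a domain, local structure may position both motifs to bind together, and dialysis may not restore it.

Make a fresh batch with cold lysozyme lysis, avoiding urea, guanidine and heat throughout. Titrate each batch against a groove-specific fluorescent probe bound to the phosphatase, and measure overall affinity without washes. With good cooperation, the competition constant approaches the overall dissociation constant. Evidence for lasting damage is limited, so let this comparison decide whether your original batch is usable.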